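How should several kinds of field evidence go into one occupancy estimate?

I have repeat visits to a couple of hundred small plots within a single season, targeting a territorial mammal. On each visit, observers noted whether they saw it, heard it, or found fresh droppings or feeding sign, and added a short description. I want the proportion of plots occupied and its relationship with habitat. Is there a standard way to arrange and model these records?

Keep the signs apart and allow each to appear falsely on empty plots. The second part matters most. Old droppings get judged fresh, and even calls can mislead when the animal is just over the boundary. Small errors accumulate: a 5% chance per visit would give nearly one empty plot in five a record over four independent visits. An "any sign" analysis counts all of those as occupied and can dilute habitat effects.

First, make binary histories by sign, plot and visit, with zeros for old material and calls not clearly within the plot.

Second, label each detection ambiguous or unambiguous using fixed criteria and the descriptions. Judge the observation itself, because one sign type can provide both. Droppings still bound by mucus may confirm current presence, while merely fresh-looking ones do not. Keep the doubtful records, since an imperfect sign may be your most sensitive one.

Third, specify the model:

z ~ Bernoulli(ψ), with logit(ψ) = a + b·habitat

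y_s ~ Bernoulli(z·p_s + (1−z)·f_s)

Here p_s and f_s are the chances of recording sign s on occupied and empty plots. Unambiguous detections have f fixed at zero, which forces z = 1. Confirmed plots reveal how often each sign turns up under real occupancy, allowing the false rates to be estimated.

Fourth, put separate logistic regressions on each sign's p and f, with few covariates, such as date for calls.

Fifth, sample by MCMC and do posterior predictive checks sign by sign. Per visit, total detection is 1−∏(1−p_s) and total false detection is 1−∏(1−f_s).

Finally, compare occupancy and b after refitting with no false detections, with merged signs, and with tougher confirmation criteria.

Signs must be independent given occupancy, and confirmations must be correct. With few confirmed plots, reduce the model and test your priors. Field evidence for accuracy is limited because true occupancy is rarely known, so estimate your own rates and check recovery on data simulated for your design.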